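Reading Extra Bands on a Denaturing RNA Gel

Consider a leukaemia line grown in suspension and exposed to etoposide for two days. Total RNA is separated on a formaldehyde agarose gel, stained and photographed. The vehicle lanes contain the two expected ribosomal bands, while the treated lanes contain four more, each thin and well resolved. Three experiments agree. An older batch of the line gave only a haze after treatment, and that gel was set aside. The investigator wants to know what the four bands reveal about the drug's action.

The rejected gel may be the more faithful one. Uninfected cells typically respond to chemotherapy with diffuse rRNA fragments, whereas Mycoplasma can replace that haze with discrete bands. Agreement among experiments offers no protection when all draw on one stock, and infected vehicle controls may look normal. Proceed in this order.

1. Test the cultures behind the gels for Mycoplasma by PCR. This step matters most. Until it is done, record the bands as possibly due to contamination and propose no mechanism.

2. Replace positive cultures, or cure and retest them, and repeat the treatment. A change from bands to haze implicates infection. The effect has been established in few systems, and apoptosis and antiviral responses also generate bands, so those that persist in clean cells deserve study.

3. Run a dose and time series, extracting controls in parallel. Haze that deepens with exposure beside intact controls argues against careless handling.

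4. From unsaturated lane profiles, calculate the RNA disruption index: total abnormal area / (28S area + 18S area). Include diffuse signal between the main bands and below 18S, keep boundaries fixed, and normalize to matched controls. Published values use a proprietary algorithm and may differ.

5. Choose doses that leave measurable RNA. Capillary instruments need more than about 5 ng/µL, and gels generally need more. Report lanes too degraded to score, since omitting them understates the effect.

6. Blot the RNA and probe for both ends of 28S. Bacterial rRNAs, near 1.5 and 2.9 kilobases, can pass for fragments, although even host fragments may result from infection.

7. Confirm death through counts below the starting number, failure to regrow without drug, and increased sub-G1 DNA.

Disruption in clean cells can then be reported as associated with death, without naming a nuclease or pathway. A low index does not establish survival.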